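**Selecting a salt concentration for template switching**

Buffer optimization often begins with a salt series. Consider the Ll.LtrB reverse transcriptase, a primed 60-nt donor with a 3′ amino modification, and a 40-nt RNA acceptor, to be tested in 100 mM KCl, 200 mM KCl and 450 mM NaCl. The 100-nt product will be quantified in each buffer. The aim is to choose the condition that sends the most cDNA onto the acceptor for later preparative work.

Picking the darkest band could reward the wrong reaction. This enzyme also switches onto other donors, amino block notwithstanding, and those cDNAs contribute an undetermined share of the signal at 90–110 nt. Switching looks much the same in the lower-salt buffers, so they offer no assured escape.

Pair every buffer with an acceptor-free reaction on the same gel. Where that lane shows appreciable signal near 100 nt, sequence the complete reaction's band or treat its intensity as a ceiling. Rank buffers by intensity alone only when their controls are essentially blank.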